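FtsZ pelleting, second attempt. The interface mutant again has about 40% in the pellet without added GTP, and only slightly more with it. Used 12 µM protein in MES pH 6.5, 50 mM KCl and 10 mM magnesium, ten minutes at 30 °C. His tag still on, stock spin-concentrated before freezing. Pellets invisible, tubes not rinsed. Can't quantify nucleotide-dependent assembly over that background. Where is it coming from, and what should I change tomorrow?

The likeliest source is aggregate already in the stock, from concentrating and freezing. Next is GTP-independent association, encouraged by pH 6.5, 10 mM magnesium and the His tag. Leftover supernatant adds some, but is unlikely to explain 40%.

For tomorrow:

1. Preclear the thawed stock cold at your assay speed for 20 minutes, then remeasure the concentration. A large loss points to stock aggregates.
2. Compare your current buffer with 50 mM HEPES pH 7.5, 150 mM KCl and 5 mM magnesium. Background that returns only in MES implicates the buffer. Expect smaller GTP pellets in HEPES, as there is less bundling.
3. In each buffer, run 2 mM GDP against 2 mM GTP, with wild type alongside. Add nucleotide last and spin within a couple of minutes so the GTP doesn't run out.
4. Mark the pellet side, remove all the supernatant, and rinse once gently with warm buffer. Take an unspun tube through the same steps to measure protein stuck to the plastic.

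If the background persists, cleave the tag, gel filter and use the protein without concentrating it. If it clears but GTP still adds little while wild type responds, the mutant may simply assemble poorly, as an interface mutant might. Check by right-angle light scattering or negative stain EM, since short filaments can escape pelleting.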